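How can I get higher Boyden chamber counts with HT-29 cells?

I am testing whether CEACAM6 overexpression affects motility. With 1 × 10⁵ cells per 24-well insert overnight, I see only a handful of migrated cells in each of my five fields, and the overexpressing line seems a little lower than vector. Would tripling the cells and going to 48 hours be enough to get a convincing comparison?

Accepted answer: Go down to about 2 × 10⁴ cells, and recover your numbers by counting whole membranes on extra inserts. CEACAM6 can make cells adhere to each other, so a long, packed incubation may trap that line on top, even if it actually moves faster.

Test both lines at 4, 8 and 16 hours, within one doubling. Use the earliest countable point where both still look mostly single before swabbing. Include 2 × 10⁵ cells at matching times. If the overexpresser-to-vector ratio changes with density, report both, and favor the sparse result for individual motility.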